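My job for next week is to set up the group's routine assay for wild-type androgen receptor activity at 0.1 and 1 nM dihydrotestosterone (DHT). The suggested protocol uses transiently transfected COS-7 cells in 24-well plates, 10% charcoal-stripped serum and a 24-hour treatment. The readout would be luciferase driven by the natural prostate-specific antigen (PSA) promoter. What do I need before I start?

Above all, I need a reporter that responds at these doses. It's tempting to trust DHT's high affinity, but in this COS-7 system the PSA construct hardly moves at 1 nM, despite strong induction at 10 nM. I would be comparing two readings close to baseline.

I'll get GRE2-TATA-Luc, whose two hormone response elements give about 25-fold induction at 1 nM in these cells. At 0.1 nM it manages only about twofold, so my lower dose will need good replication.

Findings aren't uniform across labs, so I want to see this on my own bench. I'll transfect the constructs in parallel and give each vehicle and 0.1, 1 and 10 nM DHT, recording background as well as fold induction.

If neither responds, I'll check transfection and receptor expression. If both need 10 nM, I'll check the DHT stock, and then try replenishing hormone or lowering serum. If PSA responds well at my doses, I can keep it. If only GRE2-TATA-Luc does, that is the plasmid I'll write into the protocol.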